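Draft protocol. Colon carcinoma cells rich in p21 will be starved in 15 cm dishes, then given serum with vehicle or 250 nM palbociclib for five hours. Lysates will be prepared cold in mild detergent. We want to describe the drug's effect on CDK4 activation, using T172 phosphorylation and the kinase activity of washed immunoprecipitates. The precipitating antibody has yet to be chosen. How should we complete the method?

Comments. The open choice determines which population of enzyme you will see. Antibodies against different members of a complex may agree at baseline, then disagree once a treatment changes its membership. Whatever they recover will also be assayed with the reversible drug washed out.

Here a p21 antibody misses p21-free CDK4, while a cyclin antibody includes it. The first alone would exaggerate the loss of activation, and the second alone would suggest an inactive drug.

With cellular pRb phosphorylation suppressed, expect T172 phosphorylation and activity to fall in p21 precipitates and persist in cyclin D1 precipitates. Treatment seems to leave the active kinase without p21, so you need both.

1. Confirm inhibition in whole lysates by phospho-T826 relative to total pRb.
2. Divide each lysate among cyclin D1, cyclin D3 and p21 antibodies, and measure activity, CDK4, cyclin and p21 in each.
3. On two-dimensional gels, express the most acidic CDK4 form as a fraction of the total. Report activity per CDK4, and recovery.
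4. Include roscovitine throughout stimulation to check that a loss of cyclin-bound phosphorylation is detectable.
5. If phospho-pRb falls, keep the dose, even when the cyclin precipitates are fully active.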